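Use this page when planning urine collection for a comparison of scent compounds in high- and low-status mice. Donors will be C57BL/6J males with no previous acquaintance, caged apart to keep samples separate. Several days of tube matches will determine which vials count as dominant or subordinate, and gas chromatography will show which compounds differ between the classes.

1. Rank donors after every round robin. Strangers caged apart have unstable ranks over a week of tube matches alone, so overall totals could misclassify vials.
2. Require an unchanged order for at least four round robins, because even chance produces a leader.
3. If a group fails, withhold labels and try resident-intruder encounters, with each pair meeting in both home cages. Ranks are steadier afterward.
4. Retest, because evidence for that improvement is limited and differs between labs. Collect status-labeled urine only from groups that pass.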